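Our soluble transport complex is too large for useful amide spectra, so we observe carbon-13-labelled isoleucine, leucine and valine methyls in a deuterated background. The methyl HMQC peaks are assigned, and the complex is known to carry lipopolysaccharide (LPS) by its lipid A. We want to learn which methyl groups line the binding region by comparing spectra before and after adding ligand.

A rapidly exchanging methyl resonates at the population average of its free and bound positions. Hence Δδ = Δδmax × [L]/(Kd + [L]), where [L] counts only free, accessible LPS.

Poorly dispersed rough LPS can hold [L] far below Kd, even in detergent, making Δδ undetectable. O-antigen improves dispersal, so choose smooth LPS and titrate from 0.1 towards 0.8 mg/mL. Because aggregation persists, expect small, unsaturated shifts.

Micelle binding also slows tumbling and broadens lines, which probably explains domain-wide losses in some proteins at 0.2–0.5 mg/mL. Experience is limited, so monitor intensities throughout and require shifted methyls to cluster.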